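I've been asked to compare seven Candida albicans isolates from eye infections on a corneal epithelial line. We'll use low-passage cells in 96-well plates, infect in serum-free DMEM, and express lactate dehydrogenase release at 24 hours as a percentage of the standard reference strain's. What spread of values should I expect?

I'd be scoring unfamiliar candidates against an old favourite, under conditions known to suit only the favourite. Such scores mix ability with distance from each candidate's optimum. It's how useful RNA-making enzymes get overlooked: some prefer mild acid, but are screened in the alkaline buffer made for the standard T7 enzyme.

DMEM is my equivalent of that buffer, and what it may restrict is hyphal growth. I suspect I'd see a strong reference with the isolates bunched near zero, and lose any real differences between them.

That's the pattern for most vaginal isolates, which filament poorly in serum-free DMEM. In serum-free, phenol red-free RPMI-1640 they become distinguishable, typically at 10–30% of reference damage. I can't assume those figures for eye isolates on corneal cells. I'll therefore try three isolates and the reference in both media, at one yeast per 100 cells for 24 hours, checking filaments under the microscope. If uninfected cells tolerate RPMI and the isolates rise more reliably above background there, I'll use it throughout.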